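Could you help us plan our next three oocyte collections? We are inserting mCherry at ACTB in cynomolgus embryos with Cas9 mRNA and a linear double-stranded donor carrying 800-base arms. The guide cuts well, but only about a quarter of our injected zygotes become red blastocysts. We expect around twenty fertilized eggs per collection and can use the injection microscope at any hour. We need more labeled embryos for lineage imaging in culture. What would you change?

Most people would first try 2-cell injection, which helps in mice, or 4-cell injection to approach monkey genome activation. In cynomolgus, the first is likely to cost you much of your yield and the second even more. Keep your zygotes and work on repair instead.

Watch for two pronuclei starting about six hours after sperm injection, and inject 1–3 pl when they appear. Combine Cas9 mRNA, donor and CasRx mRNA, each at 100 ng/µl, with your sgRNA and three or four POLQ guides, each at 50 ng/µl. CasRx temporarily depletes POLQ transcripts, so microhomology-mediated end joining competes less with your donor. An improvement of roughly half over your present rate is plausible, but loci vary.

In all three collections, give half the zygotes control guides. Judge each pair of groups by red blastocysts per injected embryo, check depletion by quantitative RT-PCR, and sequence across both ends of the insert.

Support for the stage preference is limited, but abandon it only if later injection outperforms a simultaneous zygote group. The knockdown's genomic safety remains largely unexamined.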